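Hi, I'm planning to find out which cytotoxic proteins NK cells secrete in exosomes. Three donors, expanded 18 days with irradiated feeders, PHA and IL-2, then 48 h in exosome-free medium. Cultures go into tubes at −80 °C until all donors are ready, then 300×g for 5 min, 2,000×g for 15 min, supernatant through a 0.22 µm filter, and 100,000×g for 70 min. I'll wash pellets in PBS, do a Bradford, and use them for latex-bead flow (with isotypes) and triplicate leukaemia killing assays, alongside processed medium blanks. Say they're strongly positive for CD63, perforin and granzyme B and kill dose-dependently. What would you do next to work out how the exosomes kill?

The step that affects everything else is the freezing. As written, whole cultures go to −80 °C before the first spin, so the NK cells are frozen in medium without cryoprotectant. Many will rupture, releasing their lytic granules and membrane fragments into the liquid you intend to harvest.

Would your clean-up remove those? The slow spins will clear intact cells, nuclei and large debris, and the filter will catch many intact granules. But broken granules, their internal vesicles and resealed membrane fragments can pass through 0.22 µm and pellet at 100,000×g, and they will pellet again after the wash. This is unlikely to be a trace contribution, because activated NK cells store a great deal of perforin and granzyme B, and you would be breaking open most of the culture. That material could easily rival or exceed what was secreted in vesicles over 48 hours.

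Your readouts can't separate the two sources. Lytic granules are secretory lysosomes that carry CD63 as well as perforin and granzyme B, so their fragments could give all three bead signals and dose-dependent killing. The Bradford counts both, the isotypes only assess nonspecific antibody binding, and the medium blanks contain no cells to break. Blocking perforin or granzyme might reduce killing, but it wouldn't show that either had been secreted in exosomes.

I'd therefore hold off on mechanism and repeat the collection. Check viability at harvest, do both slow spins and the filtration on fresh cultures, and freeze only the cell-free supernatant. Split one culture and freeze half the old way to see how much lysis adds. Then check that the new preparation has CD81 or TSG101 with little calnexin, and that killing follows the vesicles on a density gradient. If it does, move on to perforin, granzyme B and Fas ligand blockade using that material.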